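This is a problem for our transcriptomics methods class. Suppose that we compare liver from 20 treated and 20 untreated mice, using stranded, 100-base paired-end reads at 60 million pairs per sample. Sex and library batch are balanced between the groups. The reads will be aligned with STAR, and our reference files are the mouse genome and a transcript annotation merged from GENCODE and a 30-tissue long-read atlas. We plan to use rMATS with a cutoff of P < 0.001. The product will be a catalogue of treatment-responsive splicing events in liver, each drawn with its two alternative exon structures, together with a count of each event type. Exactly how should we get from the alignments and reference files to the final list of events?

Can I simply run rMATS and keep everything below P < 0.001? Replication and depth are generous, and balance prevents sex or batch from masquerading as treatment. Chance hits remain, since 100,000 null tests would give about 100,000 × 0.001 = 100, so I need false discovery rates alongside the P values.

Does significance establish the two structures I will draw? No. rMATS builds events from the annotation as well as the reads, and this annotation contains structures from 30 tissues, some of which liver may never make.

Wouldn't those events just lack reads? Many would, but rMATS pools evidence for each form. A cassette exon can collect inclusion counts from only one of its two junctions. A treatment-responsive alternative first exon could therefore be reported as exon skipping, using an upstream junction annotated in another tissue. The change would be real, but the drawing and event type would be wrong.

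Would a coverage filter or GENCODE alone fix that? Total counts can hide a missing junction, and GENCODE also spans many tissues. I need evidence for each junction.

What, then, is my procedure? I would run rMATS on the STAR alignments and merged annotation, with the correct strandedness and read length, using the junction-count results. Before selecting hits, I would check every defining junction of both forms against STAR's junction tables, requiring, say, ten unique reads in total, drawn from at least three mice regardless of group. Retained introns would need reads across both boundaries and coverage through the intron. I would then recompute false discovery rates among supported events, apply P < 0.001, collapse entries sharing the same defining junctions, and only then draw and count.

I am confident this will give more accurate structures and type counts, though I cannot predict how many raw hits it will remove.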